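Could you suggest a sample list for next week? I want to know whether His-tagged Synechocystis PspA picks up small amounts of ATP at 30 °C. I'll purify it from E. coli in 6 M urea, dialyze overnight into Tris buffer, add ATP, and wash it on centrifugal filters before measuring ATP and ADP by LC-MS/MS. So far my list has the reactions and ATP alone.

Above all, process some of the same PspA without ever adding ATP. This protein can show ATP and ADP traces even after urea and dialysis, and ATP alone won't reveal them. Also extract and inject buffer blanks among your reactions. If those show peaks, eliminate the contamination and repeat.

Run two amounts of untreated protein first, in replicate, then spike them to confirm sensitivity. Signal that exceeds the blanks and increases with protein is in your preparation. If it is enough to matter, try subtracting it per mole of protein, and report the net gain.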